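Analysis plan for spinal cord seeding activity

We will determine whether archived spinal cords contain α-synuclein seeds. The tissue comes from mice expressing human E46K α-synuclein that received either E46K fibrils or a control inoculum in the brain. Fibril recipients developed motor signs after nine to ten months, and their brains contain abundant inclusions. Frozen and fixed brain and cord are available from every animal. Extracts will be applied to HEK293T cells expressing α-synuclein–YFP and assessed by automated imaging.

The incubation of nine to ten months suggests a slowly growing aggregate, although low titer could also explain it. Such aggregates may accumulate in neurons yet be lost from cells that divide daily. An E46K-only reporter can remain at background with inclusion-rich brain from this model, so relying on it could lead us to declare the cords free of seeds wrongly.

1. Our primary reporter will be full-length α-synuclein–YFP carrying both E46K and A53T. E46K is intended to suit the seed's fold, and A53T to accelerate aggregation. This choice matters most, because no later analysis can recover a signal that never formed.

2. We will validate it before testing cords. The supporting evidence is limited to brain extracts in one cell type, and the kinetic explanation is unproven. We will therefore pilot E46K reporters with and without A53T on brains with confirmed inclusions. Recombinant fibrils will not suffice, since their behavior can change after time in a host.

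3. At about four days, we will divide total aggregate fluorescence by cell count in each well. Each reporter will be judged against its own control-inoculated background, because baselines vary severalfold. We will retain the one that best separates known positives from controls.

4. We will then assay equal amounts of cord extract, average replicate wells for each mouse, and compare fibril recipients with controls. Individual values will be shown because responses may vary widely.

5. Negative cords will be stained for phosphorylated α-synuclein and blotted for insoluble total α-synuclein. Aggregates without cell signal will prompt us to reconsider the reporter. Absent staining will not by itself overturn a positive result.

6. For positive cords, we will assume conservatively that all inoculum reached the cord and calculate injected mass × fraction of cord loaded per well ÷ well volume. We will attribute signal to new seeds only if this falls well below the detection limit from a fibril titration.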